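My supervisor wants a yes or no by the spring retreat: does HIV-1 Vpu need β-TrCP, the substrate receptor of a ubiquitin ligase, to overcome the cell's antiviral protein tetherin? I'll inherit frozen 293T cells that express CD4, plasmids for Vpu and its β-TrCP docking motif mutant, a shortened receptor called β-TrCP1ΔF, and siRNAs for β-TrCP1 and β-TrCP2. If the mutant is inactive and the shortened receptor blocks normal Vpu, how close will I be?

I'll know that Vpu needs the motif. Breaking a site and covering it up are two ways of asking the same thing, and neither takes away the cell's own ligase.

So I need depletion, and I can't borrow the answer, because it changes from lab to lab. In 293T cells, Vpu goes on countering tetherin after siRNA but is badly impaired by stable knockdown. In 293FT cells, losing both genes leaves it about as weak as the mutant, and supplying β-TrCP2 revives it. Perhaps a little leftover ligase is enough, though that is only a guess.

First I'll silence each paralog alone and both at once, beside a control siRNA. I'll use 50 pmol of each on two successive days and collect cells 48 hours afterward. I'll blot for depletion and make sure a known β-TrCP-dependent process has stopped.

Every treatment gets normal Vpu, mutant and no Vpu, with the last as its denominator. Baselines move in these cells, where knockdown by itself can double surface CD4. I'll also keep tetherin's function, surface level and total amount apart, since a blot can show depletion fully blocked while surface removal is only weakened.

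If normal Vpu drops to match the mutant, I'll confirm with an siRNA-resistant receptor. If it stays ahead, I'll note the margin and say that activity persists after knockdown. That won't be a "no," however good my controls look.

My next move would be to try a double knockout with β-TrCP2 add-back, again carrying the mutant so that I don't misread activity unrelated to the motif. A fall to mutant level that add-back undoes means yes for these cells. A continuing lead suggests the motif does something without the ligase. Clones take weeks, so I'll order the knockout reagents now.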